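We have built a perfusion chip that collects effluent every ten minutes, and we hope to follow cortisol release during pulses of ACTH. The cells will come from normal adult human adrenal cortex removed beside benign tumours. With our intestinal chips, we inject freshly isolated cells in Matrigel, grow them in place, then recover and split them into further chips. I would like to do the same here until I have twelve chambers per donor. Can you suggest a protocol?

Grow the organoids in suspension off the chip, then load them already formed. A gel-filled chamber presents the same difficulty as a Matrigel dome. Adult adrenocortical cells have limited ability to divide and build organoids by self-assembly, which gel probably hampers. When embedded they tend to grow adherently, and you would risk losing most at the first transfer.

1. Cover the wells of a 24-well plate with 1.6% Pluronic F-127 in PBS. Leave for two hours at room temperature and wash twice with PBS.
2. Mince the cortex and incubate it in collagenase I at 1,000 U/mL for 30 minutes at 37°C. Stop with 10% serum and filter through a 70 µm strainer.
3. Prepare advanced DMEM/F-12 with B27, GlutaMAX, HEPES, antimicrobials, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 500 nM A83-01 and 5 µM Y-27632. Per millilitre, add 200 ng WNT3A, 500 ng R-spondin1, 50 ng EGF, 50 ng FGF2, 25 ng FGF7 and 100 ng FGF10.
4. Plate about 30,000 cells per well in this medium, entirely without matrix.
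5. Change the medium every three days, keeping the aggregates. They should be floating within a week, and attached cells point to poor coating.
6. At each passage, divide cells recovered by cells seeded to guide that donor's next split. Start enough wells to fill twelve chambers by passage three, since growth then falls away.
7. Stain a sample, expecting mostly NR5A1-positive and CYP11B1-positive cells, and confirm in a static well that ACTH raises cortisol.
8. Load the organoids into low-adhesion chambers behind a mesh or trap. Perfuse gently, establish a baseline and begin your pulses.

Support for suspension comes from a single laboratory, and the chip stage needs your own validation. If your device requires gel for anchoring, test it on spare material, comparing recovery and ACTH response with free-floating organoids before committing a donor's cells.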